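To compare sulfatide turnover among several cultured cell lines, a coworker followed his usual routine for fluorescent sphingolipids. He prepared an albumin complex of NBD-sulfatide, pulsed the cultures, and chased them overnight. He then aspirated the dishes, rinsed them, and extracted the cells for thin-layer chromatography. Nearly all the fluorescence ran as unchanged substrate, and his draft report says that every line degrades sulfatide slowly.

That conclusion does not follow from these samples. Breakdown products of NBD-sulfatide pass largely into the culture fluid, which he aspirated. An extract dominated by intact substrate is therefore compatible with active turnover.

The routine also sacrifices sensitivity at loading. Unlike neutral sphingolipids, sulfatide is an anion and can be delivered in the manner of a nucleic acid. The cationic reagent FuGENE HD can introduce around three to four times as much as albumin does, most likely through complexes that adhere to the plasma membrane.

I recommend this revision for each subconfluent 35 mm culture.

1. Redissolve a dried 5 nmol portion of NBD-sulfatide in 1.5 µL methanol and blend it with 1.5 µL FuGENE HD.
2. Transfer the mixture into the culture medium, omitting phenol red to lower background, and hold at 37 °C for 6 hours.
3. Wash the monolayer, supply fresh medium, and harvest that medium after 18 hours.
4. Apply it to a conditioned C18 cartridge. Rinse with 4 mM hydrochloric acid, recover the lipids in chloroform/methanol (1:1), and evaporate the solvent.
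5. Redissolve the residue and separate it by TLC using chloroform/methanol/acetic acid (190:9:1), with NBD versions of sulfatide, galactosylceramide and fatty acid as markers.
6. Quantify the bands near 473 nm excitation and 537 nm emission.

He should include wild-type and arylsulfatase A-deficient controls and report the two products separately. Some cells, notably macrophages and microglia, liberate fatty acid even without that enzyme, so the galactosylceramide band is needed for interpretation.

The improvement in delivery is uncertain outside one astrocytoma line, and optimal complexing time, serum level and reagent ratio remain unknown. He can settle these by testing a few dishes against albumin for viability and cell-associated probe per milligram of protein. Because adhering lipid inflates that measure, he should also verify perinuclear vesicular fluorescence, bearing in mind that some label can reach the Golgi within about four hours.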